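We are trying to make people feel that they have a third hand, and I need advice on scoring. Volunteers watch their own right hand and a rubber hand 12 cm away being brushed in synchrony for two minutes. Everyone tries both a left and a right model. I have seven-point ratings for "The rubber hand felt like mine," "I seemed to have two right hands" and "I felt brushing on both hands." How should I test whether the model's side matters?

Test ownership on its own. With the real hand visible, a wrong-sided model can feel less like one's own while touch on both hands stays about as strong. Averaging all three ratings could therefore hide the effect.

Make "felt like mine" primary, because people could reject "two right hands" on wording alone. Calculate each volunteer's right-minus-left difference, then use a paired test, t = mean difference/(SD of differences/√n).

Report the brushing rating separately. Evidence that it stays high is limited, so check the confidence interval for its difference in your data.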